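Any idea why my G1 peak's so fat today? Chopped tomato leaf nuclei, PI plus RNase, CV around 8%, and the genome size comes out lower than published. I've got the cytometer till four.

My best bet is leaf phenolics interfering with PI staining, which would both broaden the peak and lower the apparent genome size. You can test that with a fresh prep in about 45 minutes:

1. Run beads now. If their CV is above about 3%, clean the flow cell, clear any bubbles and check the sheath. If they're tight, concentrate on the prep.
2. Take about 20 mg of young, unstressed leaf and an internal standard, such as soybean Polanka (2.50 pg/2C) or maize CE-777 (5.43 pg/2C). Chop them together so both see the same inhibitors.
3. Use 1 mL of ice-cold LB01 or Galbraith's buffer with 1% PVP and fresh mercaptoethanol at about 15 mM. Chop for 30 to 60 seconds with a new razor, since crushing and overchopping damage nuclei and release more phenolics.
4. Filter through 30 to 50 µm mesh, add PI and RNase at 50 µg/mL each, and leave on ice in the dark for 20 minutes.
5. Run at low flow on a linear scale, gate out debris and doublets, and collect at least 5,000 nuclei. Aim for a CV near 3%, and accept under 5%.

Prepare a tube of the standard alone too. If its peak drops or broadens when chopped with tomato, that points to inhibitors. The next suspect is understaining, so reread a tube ten minutes later. A rising peak needs longer staining or less tissue, while growing debris suggests degradation and calls for colder, faster handling.

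Check the calculation as well. Tomato is about 1.9 to 2.0 pg/2C, and a separately run standard or a different reference value can shift your estimate.

If it's still broad an hour before you finish, try another plant in Otto buffers or woody plant buffer, if you have them. Otherwise, keep plants in the dark for a day or two to reduce starch and rebook. I wouldn't report a size from the 8% run.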